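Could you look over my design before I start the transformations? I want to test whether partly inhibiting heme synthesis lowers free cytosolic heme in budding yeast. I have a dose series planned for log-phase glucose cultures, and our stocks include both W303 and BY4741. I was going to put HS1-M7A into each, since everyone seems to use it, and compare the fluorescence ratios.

Confirm each stock's HAP1 genotype and choose the sensors accordingly. Keep M7A for BY4741, whose defective Hap1 is the reason for the usual 20-50% loading. Use HS1 for W303. Its functional Hap1 makes free heme naturally scarce, so M7A would probably start near zero and make the strain look unresponsive, while HS1 should start around 70%. That recommendation is inferred from limited baseline data. Before dosing, measure both sensors against each strain's own empty and saturated controls, and keep the one whose possible drop best clears replicate noise.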